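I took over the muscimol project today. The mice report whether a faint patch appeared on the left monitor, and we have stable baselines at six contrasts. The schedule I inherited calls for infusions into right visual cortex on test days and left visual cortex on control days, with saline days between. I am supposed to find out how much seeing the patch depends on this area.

I must add days with both cortices infused, at the same dose per side. The left infusion may not be neutral: silencing ipsilateral to the patch can encourage "yes", while contralateral silencing encourages "no", so their difference could inflate the visual deficit.

I will compare all three treatments with saline, including blank trials. If the opposing false-alarm shifts vanish with bilateral infusion, the remaining drop in d′ = z(hit rate) − z(false-alarm rate) is my sensory estimate, and it may be small. Findings vary between labs, so I need to see that cancellation here first.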